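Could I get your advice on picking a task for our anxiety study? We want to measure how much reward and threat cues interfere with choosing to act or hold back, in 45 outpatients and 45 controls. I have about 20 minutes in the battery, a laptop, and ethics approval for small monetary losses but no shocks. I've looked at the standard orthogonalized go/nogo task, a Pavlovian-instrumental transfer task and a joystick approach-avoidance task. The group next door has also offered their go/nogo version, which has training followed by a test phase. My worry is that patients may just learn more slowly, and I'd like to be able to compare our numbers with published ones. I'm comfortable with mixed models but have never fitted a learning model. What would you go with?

I'd go with the standard orthogonalized go/nogo task, using small monetary gains and losses. It directly crosses acting or withholding with valence and has plenty of published data for comparison. Match one paper's timings and feedback probabilities, usually 80/20. Around 40 trials per cue should fit, including practice, but compare results over the same trial range. Describe the aversive condition as loss, since it may not generalise to physical threat.

You can address slower learning without a learning model. Fit a logistic mixed model of pressing with group, valence, required action, cue repetition and their interactions, with random slopes by participant. Group by valence tests the bias, while group by action by repetition tests learning speed. The separation is imperfect, because poorer learning leaves more room for bias, so also check whether the effect holds at similar overall accuracy.

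Your neighbours' version is better if slow learning is your overriding concern and it trains everyone to criterion, though you lose comparability. Ask whether its test withholds feedback, which can enlarge measured bias, perhaps because people feel less in control or press more cautiously. Patients may not shift as controls do, so if you use it, score the phases separately and check all four conditions in each group. Transfer tasks isolate cue effects more cleanly but are tight in 20 minutes, and the joystick suits questions about movement direction.

With 45 per group you have 80% power for about d = 0.6, so preregister one primary contrast, and pilot the instructions with a few patients.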